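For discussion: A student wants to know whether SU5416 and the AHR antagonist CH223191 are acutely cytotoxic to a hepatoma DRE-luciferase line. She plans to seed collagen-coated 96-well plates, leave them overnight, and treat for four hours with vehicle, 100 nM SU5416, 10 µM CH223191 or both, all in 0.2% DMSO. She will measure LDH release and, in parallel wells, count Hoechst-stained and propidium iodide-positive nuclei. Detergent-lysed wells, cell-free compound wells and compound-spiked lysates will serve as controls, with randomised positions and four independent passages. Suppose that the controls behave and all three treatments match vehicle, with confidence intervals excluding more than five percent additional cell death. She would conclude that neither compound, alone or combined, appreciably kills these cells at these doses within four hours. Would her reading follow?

The main thing to ask of a negative cytotoxicity result is whether dead cells could have gone unseen. SU5416 is coloured, and either compound could in principle disturb the optical reading or inhibit LDH. The cell-free wells test for added signal, however, and the spiked lysates test for suppressed signal. Serum can supply background LDH, but the detergent-lysed wells show that she has a usable range above it. Since those controls behave, assay interference is an unlikely explanation.

Dying cells might also detach and escape the propidium iodide count, leaving a deceptively healthy monolayer. Her design covers this in two ways, because lost cells would lower the Hoechst count and ruptured cells would release LDH whether attached or floating. Four hours is too short for proliferation to conceal much loss, or for much of the released enzyme to decay. Solvent toxicity is similarly unconvincing, as 0.2% DMSO is modest and matched across treatments.

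A more substantial concern is that LDH and propidium iodide both report membrane failure, so a cell in early apoptosis could look intact at four hours and die later. That would matter if she were claiming safety overnight or an absence of cellular stress. She is claiming only that cells are not appreciably killed within four hours, which is what these measurements address. For the same reason, she does not need to show AHR activation or blockade, since her question concerns the applied doses. Nor is she relying on a merely nonsignificant difference, because her intervals put a ceiling on the extra death.

I think her reading follows, and I am fairly confident of it. The risk that appreciable killing escaped both the enzyme assay and the nuclear counts is low. She can go ahead as planned and, given those results, conclude that neither compound, alone or combined, appreciably kills these cells at these doses within four hours, with appreciably meaning more than five percent additional death.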